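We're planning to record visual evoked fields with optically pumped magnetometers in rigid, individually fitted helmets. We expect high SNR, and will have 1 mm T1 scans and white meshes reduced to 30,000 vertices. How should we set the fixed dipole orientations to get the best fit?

Start by asking how far apart your candidate models are. Data can reward a correction only when it exceeds what they can discriminate, so added detail may go entirely unseen.

In conventional MEG, the limit is around 15°. Restoring or patch-averaging white normals changes them by about 10°, which is probably why neither helps. Vectors joining corresponding white and pial vertices differ by about 25°, and usually do help. I suspect that you too would waste effort on finer normals, although sensors nearer the scalp might resolve smaller angles.

Make those link vectors your first candidate, preserving the same vertices in both surfaces during decimation. To find your own limit, simulate patches with your array and SNR, invert with orientations rotated in 7° steps, and note where free energy drops 3 below the true model's. Pursue finer normals only if their mean rotation exceeds that angle. Then compare links with decimated normals on real data, recomputing lead fields and looking for a gain above 3.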